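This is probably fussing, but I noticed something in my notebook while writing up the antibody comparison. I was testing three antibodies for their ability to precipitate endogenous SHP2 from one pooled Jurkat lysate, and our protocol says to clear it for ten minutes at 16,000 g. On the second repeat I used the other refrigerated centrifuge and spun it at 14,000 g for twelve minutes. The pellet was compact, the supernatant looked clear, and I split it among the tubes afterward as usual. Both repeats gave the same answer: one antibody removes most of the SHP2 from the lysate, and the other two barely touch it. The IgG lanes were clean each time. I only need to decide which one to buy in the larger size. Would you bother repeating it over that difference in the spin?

No, I wouldn't repeat it. Twelve minutes at 14,000 g gives essentially the same clearing as ten at 16,000 g, and you split the lysate afterward, so all three antibodies saw the same material. You also got the same clear winner twice, with clean IgG controls.

Note the actual spin in your write-up and buy the antibody that depleted SHP2. If it's polyclonal, ask for the lot you tested.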